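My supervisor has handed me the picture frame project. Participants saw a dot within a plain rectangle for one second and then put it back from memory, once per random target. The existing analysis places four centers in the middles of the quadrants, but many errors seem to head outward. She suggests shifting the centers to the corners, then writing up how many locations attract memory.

Map the full density by serial reproduction before writing any number down. Shifting the centers still assumes four, and the fit may have missed regions as well as misplaced them. I'll run about 500 randomly seeded chains, each answer becoming a new person's target, through roughly 20 handoffs and onward until the pattern holds steady. Accumulated bias should reveal stronger and weaker regions along borders and near corners. I'll count peaks that replicate across halves and Gaussian widths around 0.025 of image size, specifying that smoothing and our one-second exposure.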